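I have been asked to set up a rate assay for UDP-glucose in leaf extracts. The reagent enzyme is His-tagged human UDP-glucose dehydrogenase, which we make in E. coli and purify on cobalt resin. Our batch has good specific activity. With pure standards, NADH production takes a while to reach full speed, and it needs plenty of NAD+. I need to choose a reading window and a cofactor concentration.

I could read late and add more NAD+, but I would be building the assay around inhibited enzyme. This protein picks up UDP-4-keto-xylose in E. coli, which stabilizes its inactive hexamer. That produces a lag and raises both apparent Km values. Maximal turnover barely changes, so our activity figure proves little, and dialysis will not help.

I will make a new batch and add one wash before elution: 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. I will prepare about 20 column volumes and keep washing until the nucleotide peak at 260 nm has passed. Glycerol stays out because it complexes borate and lowers the pH.

After elution and dialysis, I will scan an aliquot at about 7 mg/mL, boil it for a minute, cool it, centrifuge it and scan the liquid. For 1 cm readings, occupancy is (supernatant A262/9,820) divided by ((original A280 − supernatant A280)/50,600). Anything well above zero means a longer wash. Once the standards run without a lag, I can choose the window and NAD+ concentration.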